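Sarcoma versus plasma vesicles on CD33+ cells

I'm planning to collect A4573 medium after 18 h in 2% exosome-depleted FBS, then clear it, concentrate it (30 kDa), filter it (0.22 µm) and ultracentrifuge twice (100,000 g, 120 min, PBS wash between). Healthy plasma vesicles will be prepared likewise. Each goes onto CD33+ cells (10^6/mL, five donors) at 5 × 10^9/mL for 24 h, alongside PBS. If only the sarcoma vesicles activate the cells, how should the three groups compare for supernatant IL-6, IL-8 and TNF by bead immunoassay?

Your assay measures cytokine in the well regardless of its source, so I first considered whether the preparation could bring its own. Tumour cells can secrete IL-6 and IL-8, and a 30 kDa concentrator may retain some. However, free cytokine does not pellet at 100,000 g. If each spin leaves roughly 1% of the liquid, the two together remove about 10,000-fold. Even 1 ng/mL concentrated fiftyfold would fall to around 5 pg/mL, before dilution into the culture. Some could remain bound to vesicles, but it would have to rival the hundreds to thousands of pg/mL that a million activated myeloid cells can roughly produce. That is unlikely, and bovine cytokines from the serum should contribute little to a human assay. A vesicle-only well would confirm this cheaply.

Endotoxin also deserves a thought, because it passes a 0.22 µm filter, can travel with vesicles and induces all three cytokines. Contamination from shared buffers or tubes should also raise the plasma group, so only a source specific to the culture would mimic your result. Nothing here suggests one, although testing both preparations is sensible before attributing activation to vesicle cargo.

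If only the sarcoma vesicles activate the cells, expect IL-6, IL-8 and TNF all to be higher with A4573 vesicles, while plasma vesicles stay close to PBS. The direction should hold within donors even though the magnitudes vary. IL-8 will probably have the highest baseline and absolute concentration, and may need dilution to stay in range. IL-6 should rise clearly from a low baseline. TNF peaks earlier, so it may be lower in absolute terms at 24 h, but it should still exceed both controls. You can reasonably read that pattern as secretion by the CD33+ cells.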